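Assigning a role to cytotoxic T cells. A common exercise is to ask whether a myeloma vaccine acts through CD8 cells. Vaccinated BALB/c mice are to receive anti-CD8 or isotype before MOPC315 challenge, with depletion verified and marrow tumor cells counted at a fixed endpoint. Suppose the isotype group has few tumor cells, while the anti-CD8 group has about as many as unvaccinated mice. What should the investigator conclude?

Begin by checking which way the burden moved relative to isotype. Here it clearly rose, so protection was lost.

Caution is needed when depletion leaves tumors small, because an antibody can itself slow a tumor, as anti-CD4 appears to do in vaccinated mice with this myeloma. Such slowing could conceal lost protection, but it cannot create a heavier burden. At most, it would lead the investigator to understate the loss seen here. The ordinary interpretation therefore stands: conclude that CD8 cells contribute to the vaccine's protection.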